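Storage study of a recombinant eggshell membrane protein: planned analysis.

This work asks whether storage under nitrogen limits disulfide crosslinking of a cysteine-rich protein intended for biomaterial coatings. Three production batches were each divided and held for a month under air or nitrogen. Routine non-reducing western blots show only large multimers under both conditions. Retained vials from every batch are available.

The primary endpoint will be the oligomer remaining after partial reduction. The routine blots cannot separate sparse from dense crosslinking, since either keeps subunits attached, while exhaustive reduction would convert both to monomer.

Vials will receive N-ethylmaleimide on opening to cap free thiols. For range finding, air and nitrogen samples from one batch will be run side by side after treatment in SDS buffer with 0, 1, 4, 10 and 30% β-mercaptoethanol. The upper doses are included because ordinary reducing buffer may leave cysteine-rich multimers standing. All aliquots will share one protein concentration, incubation time and heating step.

Whole gels, wells included, will be blotted and scored as oligomer/(monomer + dimer + oligomer). A dose leaving distinct monomer and oligomer in the nitrogen reference will be locked before the other batches are analyzed.

Because the procedure is unvalidated for this material, acceptance requires rising monomer with dose and a consistent direction of difference wherever mixtures appear. Wholly oligomeric or wholly monomeric pairs will be classed as uninformative. Conclusions will concern reductant resistance as a proxy for crosslinking.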